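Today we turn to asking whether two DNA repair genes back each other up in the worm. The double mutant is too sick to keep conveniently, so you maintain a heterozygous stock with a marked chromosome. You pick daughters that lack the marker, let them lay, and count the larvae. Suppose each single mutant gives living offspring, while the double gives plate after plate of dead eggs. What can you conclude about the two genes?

So far, you can conclude only that homozygotes from that stock gave no hatchlings. That marked chromosome is a balancer, and it can affect your measurement even though the mothers you picked did not inherit it.

Take him-6 combined with mus-81 or slx-1. Balance him-6 over nT1, and expect zero viability. Keep him-6 homozygous and balance the chromosome I mutation over hT2, and expect about 15–20%. So use hT2 for these strains. Counting more eggs cannot expose the problem, because every mother has the same history.

Whenever nothing hatches, rebuild with a different balancer, preferably over the other locus, or genotype the offspring of unbalanced heterozygotes. Score eggs from first-generation homozygotes, and compare the hatching fraction with the product of the single-mutant values. Then try propagating a genotyped line without a balancer, and repeat with a second allele. If the routes disagree, report both and favor the one those checks support.

We do not know the mechanism, and background differences remain possible. Some combinations really may be lethal, and rebuilding is how you find out.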